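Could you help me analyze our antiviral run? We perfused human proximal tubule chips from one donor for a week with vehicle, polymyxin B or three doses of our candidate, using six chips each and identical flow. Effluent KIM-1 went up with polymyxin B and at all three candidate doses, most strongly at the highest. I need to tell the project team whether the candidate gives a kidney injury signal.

Compare each dose against vehicle, counting chips as your replicates. For each chip, sum KIM-1 concentration × collected volume over the week, then report fold changes with confidence intervals, adjusted for the three comparisons.

Relying on polymyxin B becomes a problem when a test compound leaves KIM-1 flat, because cells can die without shedding more of it. Your candidate raised it at every dose, so the marker evidently responds to this compound and the usual reading holds. If the intervals support the increase, report a tubular injury signal in this donor's chips. That does not establish harm in patients.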